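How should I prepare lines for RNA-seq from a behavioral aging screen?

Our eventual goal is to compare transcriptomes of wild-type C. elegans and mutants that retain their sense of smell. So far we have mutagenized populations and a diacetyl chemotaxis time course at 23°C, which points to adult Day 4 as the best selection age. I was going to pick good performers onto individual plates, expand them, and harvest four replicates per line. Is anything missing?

The expansion is where this will stall. Day 4 hermaphrodites have used most of their self-sperm, so many of your plates will stay empty. You need young males, and you should also give a one-day FUdR pulse as adulthood begins. People avoid FUdR in breeding stock because it stops eggs hatching, but a pulse followed by withdrawal can give more late progeny than mating by itself.

1. Pilot this on wild type, since the evidence is narrow and the dose may not be optimal. Set up pulsed and untreated groups, each with and without males on Day 4. Use viable offspring per hermaphrodite and the fraction producing any to choose your collection size.
2. Bleach gravid F1 animals and grow the F2 eggs on seeded, drug-free NGM at 23°C. Call this hour zero.
3. Start 25 µM FUdR at hour 48.
4. At hour 72, wash the worms onto seeded plates containing no drug. Do not extend the exposure as you would for a lifespan assay.
5. At hour 144, select for 30 minutes with 0.01% diacetyl and no sodium azide.
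6. Pool the responders with unmutagenized Day 1 males.
7. Pulse and select their F2, where recessive mutations can be homozygous again. Continue these rounds until the population clearly surpasses age-matched wild type.
8. Isolate 8 to 16 individuals and retest their lines on Days 4 and 5.
9. Test young adults at a half-maximal stimulus to remove lines that are better at every age. Measure lifespan and self-reproductive span to remove those that simply age slowly.

Then backcross the confirmed lines and collect your RNA replicates, handling mutants and controls identically. Lines from one pool may carry the same mutation.

If you change temperature, aim the pulse at roughly late L4 to young adult and redo the pilot. A benefit for mating after Day 4 is unestablished, and the drug may confound germline or DNA replication phenotypes.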